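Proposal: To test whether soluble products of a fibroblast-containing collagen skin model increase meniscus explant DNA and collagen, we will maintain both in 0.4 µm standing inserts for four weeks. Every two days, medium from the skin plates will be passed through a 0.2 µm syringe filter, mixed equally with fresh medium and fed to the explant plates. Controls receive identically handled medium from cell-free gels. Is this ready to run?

Review: A long experiment with a motile source and bulk readouts raises the question of whose cells get measured, since migrants would add to the recipient's totals. Where inserts share a well, fibroblasts can somehow reach the neighbor in around three weeks and overlay it with cells and matrix. That finding varies among laboratories, and you should check for it in any shared-well version.

It requires a way for cells to get there, however. Your tissues occupy different plates, and only filtered liquid passes between them. Extra cells in the explants will therefore be their own, and an effect of the medium cannot involve contact with skin cells. Run the plan as written, and interpret a difference from the gel controls as contact-independent.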